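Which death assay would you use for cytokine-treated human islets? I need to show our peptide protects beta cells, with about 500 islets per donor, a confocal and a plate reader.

I'd use TUNEL with insulin and nuclear staining on the confocal. Your claim is about beta cells, which make up only about half of a human islet, and a plate reader can't tell you which cells died.

Rest the islets overnight, then run vehicle, peptide alone, cytokines, cytokines plus peptide, and cytokines plus scrambled peptide. Duplicates of 30 islets use 300 in total. A common cocktail is 50 U/mL IL-1β with 1,000 U/mL IFN-γ, with 1,000 U/mL TNF-α added for stronger killing. Treat for 48 hours, adding the peptide an hour or two beforehand. Human islets often show only a modest rise in death, so check 48 against 72 hours with your first donor.

Treat the islets intact, then disperse gently, spin onto coated slides and fix in 4% paraformaldehyde. Single cells are much easier to score, and you avoid poor reagent penetration. Collect the floating cells too, or you'll discard much of the death. Count at least 1,000 insulin-positive cells per condition, blinded, and include DNase-treated and no-enzyme controls. Cytokines weaken insulin staining, so set that threshold generously and report the beta cell fraction as well. A glucagon co-stain will show whether alpha cells are also protected.

Use about 100 of the remaining islets for Caspase-Glo 3/7 at 24 hours, with five to ten size-matched islets per well, as independent evidence of apoptosis. The rest can go to glucose-stimulated insulin secretion in the key groups, to show that the rescued cells work. I'd skip MTT and ATP assays, because cytokines alter metabolism without necessarily killing.

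If dispersion loses too many cells, do TUNEL on sections of agarose-embedded islets. Hoechst and propidium iodide staining of live islets is better for quick dose finding, although it doesn't identify beta cells.

Plan on five or six donors, and analyse with the donor as your n, pairing conditions within each. Decide beforehand how much cytokine-induced death a preparation must show to be included.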